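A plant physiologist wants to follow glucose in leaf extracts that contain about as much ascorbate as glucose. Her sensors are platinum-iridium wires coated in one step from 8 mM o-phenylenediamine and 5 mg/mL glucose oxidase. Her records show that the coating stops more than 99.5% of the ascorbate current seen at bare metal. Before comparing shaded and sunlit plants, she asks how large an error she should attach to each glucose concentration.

The error depends on the ascorbate current relative to the glucose current, and a blocking percentage says nothing about the latter. These films seal at a few millimolar monomer, yet may then hold very little active enzyme. Compared with a nearly saturated bath, hers could give a glucose signal tens of times smaller and a relative error correspondingly larger. Having plenty of enzyme per monomer offers no assurance.

The most valuable step is therefore to make a second set of sensors with 300 mM monomer. At that concentration, 1 mg/mL enzyme is generally enough. Record each bare wire's response to 1 mM ascorbate, then deposit at +0.7 V versus saturated calomel for 15 minutes. Include several wires made in distilled water without added electrolyte, which seal more slowly but may suffer less interference.

Next, calibrate old and new sensors toward glucose saturation, and fit the current density to J = Jmax/(1 + KM/[glucose]). The initial sensitivity is approximately Jmax/KM. A low Jmax suggests scarce active enzyme, whereas a high KM suggests hindered substrate access. Divide each glucose slope by the same electrode's hydrogen peroxide slope. Around 2% is good, and a far smaller value with a normal peroxide response points to the enzyme.

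Calculate ascorbate permeability as coated current divided by bare current at 1 mM, expecting 0.1–0.3%. Test lower concentrations too, since the response is nonlinear and recipes can change rank.

Finally, measure the ascorbate and glucose currents at the concentrations expected in the extracts, and adopt the recipe with the smallest ratio of the first to the second. Within the linear glucose range, that ratio approximates the fractional overestimate caused by ascorbate. It is a bias and should be reported separately from replicate scatter.

The monomer effect rests on limited evidence, and laboratories disagree about it, so her own comparison should settle the choice.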